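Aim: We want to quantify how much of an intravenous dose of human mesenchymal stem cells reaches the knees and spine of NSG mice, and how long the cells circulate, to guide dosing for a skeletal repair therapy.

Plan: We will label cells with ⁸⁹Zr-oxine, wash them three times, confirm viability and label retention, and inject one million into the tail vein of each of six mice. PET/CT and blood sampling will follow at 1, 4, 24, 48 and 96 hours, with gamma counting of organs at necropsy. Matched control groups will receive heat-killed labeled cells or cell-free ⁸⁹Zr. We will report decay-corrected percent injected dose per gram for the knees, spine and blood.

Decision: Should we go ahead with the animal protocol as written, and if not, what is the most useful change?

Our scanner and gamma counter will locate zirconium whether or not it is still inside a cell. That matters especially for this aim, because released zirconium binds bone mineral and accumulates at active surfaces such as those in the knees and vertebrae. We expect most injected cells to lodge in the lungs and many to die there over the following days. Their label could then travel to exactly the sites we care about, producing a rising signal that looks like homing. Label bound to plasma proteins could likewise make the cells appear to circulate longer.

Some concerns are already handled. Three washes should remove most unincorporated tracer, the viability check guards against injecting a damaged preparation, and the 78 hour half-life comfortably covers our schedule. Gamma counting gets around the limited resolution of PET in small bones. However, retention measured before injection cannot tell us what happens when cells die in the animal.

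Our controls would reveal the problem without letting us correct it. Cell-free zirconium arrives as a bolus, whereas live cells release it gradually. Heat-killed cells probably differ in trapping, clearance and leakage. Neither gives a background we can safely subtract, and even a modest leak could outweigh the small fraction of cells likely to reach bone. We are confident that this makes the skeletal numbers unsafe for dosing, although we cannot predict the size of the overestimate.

If we cannot subtract the background, can we stop it from forming? Released zirconium has to travel through extracellular fluid and blood to reach bone, so a chelator there could intercept it. Deferoxamine is the obvious candidate. It is the standard chelator for ⁸⁹Zr, is already used as a drug, and forms a complex that the kidneys clear quickly. It also enters cells poorly, so it should largely spare the label inside living ones.

We should therefore add deferoxamine dosing before going ahead. It needs to be present before leakage starts, because zirconium will be hard to retrieve from mineral, and it must be repeated while cells keep dying. An established mouse regimen is 50 mg/kg intramuscularly, starting 30 minutes before the cells and continuing three times daily until the last scan. We will confirm in a dish that it does not strip our live cells, and give it to some of the mice receiving cell-free tracer, since a little bone uptake may survive and would limit how much homing we can claim.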